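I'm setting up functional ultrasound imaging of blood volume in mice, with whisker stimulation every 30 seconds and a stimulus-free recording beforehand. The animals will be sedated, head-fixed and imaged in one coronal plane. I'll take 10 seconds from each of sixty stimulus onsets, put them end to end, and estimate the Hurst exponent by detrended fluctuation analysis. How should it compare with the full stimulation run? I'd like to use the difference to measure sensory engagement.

Movement is the usual concern with this technique, but sedation and head fixation should keep it small.

I'd look instead at the removal of two thirds of every cycle from just one of your series. Trimming a repeating record changes its periodicity and which samples adjoin, so an estimate of its scaling can move although the biology is identical.

In human BOLD, joining short, onset-locked segments generally raises the exponent, leaving it near similarly segmented rest. The altered rhythm is only a suggested cause. Your vascular signal and regular trials make me suspect an increase too, but strongly driven barrel cortex might behave differently. Either way, your engagement score could partly measure the trimming.

Judge the joined responses against data that you have joined similarly. Cut the stimulus-free recording into 10-second pieces, shuffle them and use sixty. If it is long enough, also cut it on the 30-second stimulus schedule. Fit all series, including the intact run, over the same straight range of small scales, which should reveal how much the fitting range matters. Then measure engagement as stimulation versus segmented rest, separately in barrel cortex, thalamus and each other region.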